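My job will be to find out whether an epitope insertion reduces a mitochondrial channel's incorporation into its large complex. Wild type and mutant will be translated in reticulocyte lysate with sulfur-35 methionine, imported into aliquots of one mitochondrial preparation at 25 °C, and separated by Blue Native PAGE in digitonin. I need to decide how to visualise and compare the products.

Variable mitochondrial quality is the obvious concern, but both proteins get the same batch.

I'll be judging an altered protein by whether its large form shows up. That gives me pause, because anything detected by binding can vanish when its sites are covered. Antiserum and anti-tag can both overlook a tagged porin's full complex, possibly that way, which is why such blots need both probes and a functional assay.

Masking needs a probe to exclude, though, and my subunits carry their own radioactivity. They will emit equally whether free or buried among partners. I'll dry the gel, expose a phosphor screen within its linear range, and compare the full-size bands, each normalised to the amount of that protein imported.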